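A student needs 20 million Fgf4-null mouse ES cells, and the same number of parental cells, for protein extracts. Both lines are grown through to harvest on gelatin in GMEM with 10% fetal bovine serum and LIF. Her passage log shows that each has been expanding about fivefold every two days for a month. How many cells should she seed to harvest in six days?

Each passage multiplies the cells seeded by a factor F, so k passages turn S cells into N = S × F^k. Rearranging gives S = N/F^k, provided F stays steady.

That assumption can fail when Fgf4-null cells spend long periods in serum-free 2i+LIF, where they may slow severely and should be given 10% serum. Her cultures contain serum throughout, so the ordinary calculation applies.

With F = 5 and k = 3, S is 20,000,000/125, or 160,000 cells per line. She should seed a little extra for handling losses and keep her present medium.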